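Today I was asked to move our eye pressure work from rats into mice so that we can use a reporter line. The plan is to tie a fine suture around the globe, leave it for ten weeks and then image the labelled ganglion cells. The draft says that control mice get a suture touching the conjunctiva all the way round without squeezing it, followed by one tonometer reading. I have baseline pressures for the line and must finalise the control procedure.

The phrase "touching all the way round" worries me. In rats, that fit can leave pressure normal after surgery and then about double it over three to five weeks. Choosing older animals does not solve it, since it happens after eye growth ends. The evidence comes from rats alone and is limited, but with the cause unknown I have no reason to think mice are exempt. One early reading would miss it, and I could end up comparing two injured groups.

I will specify a very loose control loop whose exposed spans stand visibly off the conjunctiva. Any loop that flattens during knotting gets retied, even if forceps fit under it.

To learn how much slack a mouse needs, I will photograph a few pilot eyes, follow their pressures for the full ten weeks and reproduce the fits that stay at baseline.

All mice will be measured weekly, awake, at a set time. I will require at least 80% of each control's readings to be under a cutoff fixed beforehand from our mouse baselines, since the rat value of 20 mmHg may not transfer. I will also check for upward drift, keep spares and record exclusions.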